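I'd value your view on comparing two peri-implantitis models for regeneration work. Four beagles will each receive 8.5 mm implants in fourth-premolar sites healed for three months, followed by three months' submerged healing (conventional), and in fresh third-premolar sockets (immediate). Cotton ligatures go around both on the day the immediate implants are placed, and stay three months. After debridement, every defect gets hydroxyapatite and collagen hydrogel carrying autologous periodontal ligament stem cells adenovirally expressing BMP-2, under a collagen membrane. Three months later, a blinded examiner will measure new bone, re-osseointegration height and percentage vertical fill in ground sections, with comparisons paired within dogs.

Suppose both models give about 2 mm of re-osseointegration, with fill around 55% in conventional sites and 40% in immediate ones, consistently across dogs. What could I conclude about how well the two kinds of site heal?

I start with how the percentage is made: it is the height of regained bone divided by the depth of the original defect. It can fall because less bone grew or because the hole was deeper. Re-osseointegration and fill height are not identical, since bone can rise without touching the implant, but if they are close, 2 mm at 55% implies a defect of roughly 3.6 mm, and 2 mm at 40% implies roughly 5 mm. A starting difference of about 1.4 mm would explain the whole gap.

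Is that much likely? I think so. The conventional implant meets its ligature already integrated in a healed ridge. The immediate implant meets it with a socket gap, no established integration and a thin buccal wall that is resorbing after extraction. Three months of plaque should leave a deeper defect there, probably with fewer supporting walls. Pairing within dogs and blinding cannot remove this, because it is built into the models and would recur in every animal, along with the difference in tooth position.

I also wonder what the numerator represents. Part of the immediate implant's exposed surface may never have been integrated, so some of its re-osseointegration could be first-time contact. That affects the interpretation, although it does not alter the measured height.

I would conclude that both sites gained about the same height of bone contact under this treatment, and that the lower percentage most likely reflects deeper starting defects in the immediate model. It would not show poorer healing capacity, nor would the matching 2 mm prove equal capacity in such different defects. I would record depth, width and remaining walls at debridement, and report absolute gain and residual defect alongside percentage fill. Comparing intrinsic healing would require matched defects, for example by adjusting ligature duration, because four dogs cannot support separating depth from model statistically.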